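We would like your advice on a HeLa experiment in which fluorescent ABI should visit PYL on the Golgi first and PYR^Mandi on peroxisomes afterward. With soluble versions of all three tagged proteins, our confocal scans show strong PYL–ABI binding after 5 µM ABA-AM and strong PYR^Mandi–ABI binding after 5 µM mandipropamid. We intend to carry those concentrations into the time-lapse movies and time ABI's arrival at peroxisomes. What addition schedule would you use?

Reduce the ABA-AM first, or some ABI may reach peroxisomes before your clock starts. PYR^Mandi retains a weak response to its ancestral ligand at 5 µM, even alongside PYL. Mandipropamid has no detectable effect on PYL in return.

1. Return to the soluble constructs and measure each drug against both receptors. Then work downward through ABA-AM doses, including 200 nM, where off-target binding should be less than 10%.
2. Quantify by raster spectral image correlation spectroscopy in cells with intensities matched within threefold. Divide the cross-correlation amplitude by the smaller autocorrelation amplitude, then rescale so that same-day unlinked fluorophores read zero and tandem fusions read one. Keep weak signals with meaningful diffusion fits, and score unfittable noise as zero.
3. Compare ABI colocalization at both organelles before and after your chosen dose. The guidance rests on sparse COS-7 data, so HeLa needs this check.
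4. If 200 nM ABA-AM passes, apply it for about ten minutes, free ABI with 20 µM of the antagonist PANMe, and start timing when you add 200 nM mandipropamid.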